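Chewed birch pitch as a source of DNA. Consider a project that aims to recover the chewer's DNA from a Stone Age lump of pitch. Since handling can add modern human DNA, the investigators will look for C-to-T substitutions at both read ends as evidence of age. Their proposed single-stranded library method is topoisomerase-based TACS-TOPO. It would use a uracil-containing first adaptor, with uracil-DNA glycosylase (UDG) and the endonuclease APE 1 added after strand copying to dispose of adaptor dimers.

The dimer-removal scheme should be changed before any extract is committed. Over time, some cytosines become uracils, which are sequenced as T, and a single-stranded library can display this damage at both ends. When ancient DNA goes through TACS-TOPO with a uracil adaptor, UDG and APE 1, however, the 3′ signal disappears. It does so even though the sample strand has already been copied.

The loss is easily mistaken for a property of the specimen. Damage at the 5′ end persists, the library has a normal yield and insert size, and its reads map at a normal rate. An investigator requiring two damaged ends could thus reject authentic DNA. Cleavage at the sample's own uracils is the likely cause, but has not been demonstrated.

The following preparation preserves both signals.

1. Obtain a short first adaptor in which a dSpacer, a stable residue lacking a base, takes the place of the uracil near the 5′ end. Specify HPLC purification and 5′ phosphorylation.
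2. Use 1 µL of 25 µM adaptor stock per 25 µL ligation.
3. Copy the sample strand with Taq polymerase and finish library construction.
4. Omit UDG and APE 1 entirely. This omission and the adaptor substitution are the essential changes.
5. Prepare the PCR with a uracil-tolerant polymerase. Hold it at 72°C for five minutes before the first denaturation, then amplify.
6. Examine the product on a gel for dimers, which are joined adaptors with no insert.
7. Sequence, map to the human reference, and plot C-to-T frequency separately from each end.

Yield and mapping rate are broadly similar to those of the digested preparation. Dimer suppression is less effective at very low input, which makes the gel especially useful for a poor extract. Since the pitch project rests on visible damage, it should accept that cost and use dSpacer without digestion.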